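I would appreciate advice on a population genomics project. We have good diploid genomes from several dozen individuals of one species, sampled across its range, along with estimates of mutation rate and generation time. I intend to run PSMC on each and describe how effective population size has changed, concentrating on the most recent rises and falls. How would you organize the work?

What stands out is your emphasis on recent change across many individuals. That end of a PSMC curve is prone to false single-interval peaks. Splitting the first interval can either cure or cause them, depending on the genome, so a setting tested on one individual may fail on the next.

Give everyone three runs differing only in `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Agreement between the last two is insufficient, because both are split.

Plot each individual's runs together. Score spikes as an interval's size over its taller neighbor's, and adopt the pattern that minimizes them for that individual. Stay unsplit when nothing stands out, and preserve increases spanning several intervals. Changing your mutation rate or generation time would merely rescale a spike.

Check consistency in older periods and within populations, bootstrap, and document every selection. Leave persistent isolated spikes uninterpreted, and verify individual differences under matching patterns.

A smoother curve is not proven truer. Compare the younger history with SMC++, and distrust PSMC within about a thousand generations of the present.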